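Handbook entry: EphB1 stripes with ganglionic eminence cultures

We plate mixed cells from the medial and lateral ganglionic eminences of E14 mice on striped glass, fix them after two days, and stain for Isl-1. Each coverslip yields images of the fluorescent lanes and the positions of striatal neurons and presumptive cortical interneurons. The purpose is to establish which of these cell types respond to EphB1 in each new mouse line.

1. Coat one set with 10 µg/mL EphB1-Fc preclustered with 30 µg/mL anti-human IgG, which reveals interneuron repulsion.
2. Coat another with 50 µg/mL and 80 µg/mL antibody, because a dose that repels interneurons can be too low to stop striatal neurons.
3. Match Fc controls to each dose in molarity and antibody to expose coating artifacts.
4. Score each population as on-stripe density divided by summed on- and off-stripe densities, since pooling hides opposite responses. No preference gives 0.5.
5. Compare both doses before calling cells unresponsive, because the threshold is unknown.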